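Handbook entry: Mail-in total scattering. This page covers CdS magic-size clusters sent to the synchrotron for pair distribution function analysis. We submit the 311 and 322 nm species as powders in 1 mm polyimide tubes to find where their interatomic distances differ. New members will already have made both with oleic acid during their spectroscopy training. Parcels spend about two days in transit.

1. Use phenylacetic acid from the precursor stage onward. The training recipe can yield ordinary quantum dots during purification, adding distances that belong to neither cluster.
2. Verify this locally, as outcomes elsewhere are mixed. Washing and drying should neither move the absorption peak nor add absorption to its red side.
3. Control and log each powder's temperature through drying, shipping and scanning, and minimize waiting. Dryness does not lock the isomer: 15 °C can produce the 311 nm form, and 50 °C the 322 nm form.
4. Request absorption spectra immediately after scanning to establish which isomer was measured.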